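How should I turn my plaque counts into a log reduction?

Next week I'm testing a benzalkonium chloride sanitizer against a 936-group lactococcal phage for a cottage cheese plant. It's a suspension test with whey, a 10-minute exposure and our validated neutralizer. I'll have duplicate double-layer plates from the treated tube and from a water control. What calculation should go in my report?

Most people would take the countable plates and compare treated with control, and that is right here. Titers that jump between times and dilutions are a concern with a polymeric biguanide (PHMB) product and a nitric-phosphoric acid product. You're using benzalkonium chloride, which gives consistent titers against these phages in suspension.

For each tube, divide the mean plaque count by the mL plated and by the total dilution as a fraction, including the neutralizer step. Then report log₁₀(control titer ÷ treated titer), along with the dose and the 10-minute exposure.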